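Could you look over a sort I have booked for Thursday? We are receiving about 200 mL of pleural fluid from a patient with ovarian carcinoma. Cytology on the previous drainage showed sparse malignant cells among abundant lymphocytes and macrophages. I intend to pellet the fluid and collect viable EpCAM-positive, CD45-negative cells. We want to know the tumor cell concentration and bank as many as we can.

Carcinoma cells can carry CD45, and one source is vesicles shed by surrounding leukocytes. Your gate would send such cells to waste. The evidence comes from blood, where their share varies greatly, so treat this plan as unvalidated in pleural fluid.

1. Stain on the day of drainage for EpCAM, viability and nuclei. Put CD3, CD14, CD16, CD19, CD20 and CD56 on one color, dropping any this tumor expresses. Give CD45 another color.
2. Take live, nucleated singlets with wide scatter limits. Set EpCAM positivity using a fluorescence-minus-one control and, if available, benign fluid, which also shows background.
3. Collect lineage-negative, EpCAM-positive cells into two tubes according to CD45, and keep both.
4. Fill a third tube with lineage-positive, EpCAM-positive events, because malignant cells sometimes bear CD3, CD14 or CD16 too.
5. Examine the added fractions microscopically for macrophages and doublets before accepting or rejecting them. Ideally, compare their copy-number profiles with the patient's leukocytes.

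Sum the first two tubes and the verified cells from the third, then divide by fluid volume. Record each fraction as well.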